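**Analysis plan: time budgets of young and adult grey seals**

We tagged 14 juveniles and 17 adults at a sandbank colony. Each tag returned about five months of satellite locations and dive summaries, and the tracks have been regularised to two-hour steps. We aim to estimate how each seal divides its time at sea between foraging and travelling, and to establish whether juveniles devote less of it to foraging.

The age contrast will be interpreted only after comparing two pooled hidden Markov models, one with search and transit, and one with focused search, broad search and transit. The first can assign wide-ranging search to transit, so juveniles that search more loosely would falsely appear to forage less.

Intervals with diving below half the maximum possible time, and those within location gaps over six hours, will form two known states. Each model will use gamma steps, wrapped Cauchy turns centred on zero and 25 plausible random starts. States will be named in order of step length and persistence.

We will inspect the fitted distributions and both sets of mapped states, and check whether transitions to and from focused search pass through broad search. The third state will be retained if it leaves only fast, directed movement in transit. Otherwise we will keep two. BIC will be advisory, since it tends to reward extra states.

We will tabulate focused, broad and total search per seal and present the age contrast under both models. A gap that closes will point to differing search scales. Lacking feeding records, we will describe all search as putative foraging.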